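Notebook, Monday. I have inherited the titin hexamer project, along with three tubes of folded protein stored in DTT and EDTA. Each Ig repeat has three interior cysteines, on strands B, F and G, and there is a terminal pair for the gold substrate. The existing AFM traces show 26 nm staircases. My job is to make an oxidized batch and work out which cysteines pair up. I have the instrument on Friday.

The routine move would be to leave it in peroxide until Friday, but I could easily end up with the same staircases. Interior thiols can resist that treatment for days, presumably because the oxidant hardly gets in. I need copper in the reaction.

That means exchanging the buffer first, since DTT would fight the oxidation and EDTA would sequester the catalyst. Then I'll set up 1 mM CuCl₂ and 0.3% peroxide overnight, half at 4 °C and half at room temperature in case this fold is stubborn. Tomorrow both halves get 20 mM TCEP for 45 minutes on ice, to rescue the terminal thiols while leaving the protected bonds alone, followed by gel filtration. The recipe hasn't been tried widely, so I'll watch for aggregates and request an intact mass.

At 100–170 pN, I expect roughly 6 nm for B–G and 10 nm for B–F. The third cysteine can shuffle the bond after unfolding, so I mustn't score delayed 4 or 17 nm steps as domains. I'll use long, strong pulses to catch the reduced repeats too. Whatever pairing I find may differ in muscle.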